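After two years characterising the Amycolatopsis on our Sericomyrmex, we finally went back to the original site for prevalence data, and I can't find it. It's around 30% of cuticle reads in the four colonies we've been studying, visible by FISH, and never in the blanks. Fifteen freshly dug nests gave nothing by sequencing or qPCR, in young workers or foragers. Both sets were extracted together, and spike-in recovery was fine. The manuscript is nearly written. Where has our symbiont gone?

My best bet, assuming your four colonies have been kept in the lab, is that they acquired or enriched Amycolatopsis in captivity. Captive fungus-farming ants can carry abundant cuticular Actinobacteria that wild colonies of the same species lack. FISH and your controls make both results credible, and zero in fifteen puts prevalence at that site below roughly 20%.

1. To test for a captive origin, run qPCR on the cuticles of workers preserved at the original collection, followed by any later archives. Avoid whole-ant extracts, which include gut bacteria. This is the quickest discriminator, since early negatives followed by positives date its rise. Also screen nest boxes, forage and neighbouring colonies. Nearly identical isolate genomes across all four colonies would support a shared source.
2. It could be natural but patchy or seasonal. Positive original vouchers would favour this, and justify sampling in the original season and at more sites.
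3. The new nests could belong to another Sericomyrmex species, as they are easily confused. Compare morphology and COI between the sets.

If there are no vouchers, keep fresh colonies, some isolated and some beside the old ones, and sample at collection and monthly. Include gardens and nest soil, which could harbour a small natural reservoir.

Hold the manuscript until you have checked the archives. Your characterisation still stands, but without field positives, describe it as an association probably acquired in the laboratory, report the fifteen negative nests, and remove claims about coevolution or function in the wild.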